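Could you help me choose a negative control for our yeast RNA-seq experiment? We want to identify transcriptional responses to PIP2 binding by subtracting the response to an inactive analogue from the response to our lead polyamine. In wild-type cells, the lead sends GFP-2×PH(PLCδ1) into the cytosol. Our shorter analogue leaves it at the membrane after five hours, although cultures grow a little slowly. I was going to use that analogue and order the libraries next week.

Calling the analogue inactive now could subtract away the very response you want. A weaker binder can disturb PIP2 signaling without dislodging this reporter, which probably outcompetes it at normal lipid levels.

Qualify the analogue in cells with partly lowered PIP2. Grow reporter strains carrying inducible myristoylated or kinase-dead p110α in raffinose, then add 2% galactose for five hours, with and without analogue. Adjust induction so that active enzyme alone gives intermediate labeling. CAAX-anchored p110α is too strong for this.

Score over 100 cells per condition in at least three experiments, and calculate untreated minus treated percent labeling. A bigger loss with active enzyme points toward sequestration.

Next, test a tolerated dose on probe-free cells expressing the milder, soluble p110α, against kinase-dead cells on the same galactose plate. Confirm with PLC1 overexpression against vector.

If the analogue preferentially affects the PIP2-lowered cells, choose another control. If it does nothing while neomycin works in your kanMX-free strains, proceed with some caution, because experience with this assay comes from neomycin only.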